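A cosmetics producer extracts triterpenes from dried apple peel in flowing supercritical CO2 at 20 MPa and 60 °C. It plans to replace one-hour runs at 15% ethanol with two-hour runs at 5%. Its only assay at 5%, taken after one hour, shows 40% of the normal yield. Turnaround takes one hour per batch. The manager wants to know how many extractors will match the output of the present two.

**1. What must be done first?**

Measure the 5% curve itself. Collect calibrated fractions at both ethanol levels for at least two hours, at production solvent-to-feed ratios. Plot cumulative yield per gram against F = flow × time / peel mass, and fit Y = A × (1 − exp(−kF)) with separate plateaus A and rate constants k.

**2. Why not assume the existing plateau?**

Less ethanol can reduce the reachable amount, leaving little for a second hour to recover. In other cases extraction continues and nearly catches up. Reports disagree, so check this peel. If its curve flattens low, re-extract the residue at 15% to see whether product remains.

**3. How many extractors are needed?**

Relative batch yield is R = 0.4 × the gain from the second hour at 5%. The cycle grows from two hours to three, so the number is 2 × 1.5 / R. A flattened curve, gaining about 1.1, requires seven extractors. If the measured gain were 1.9, four would suffice. Before buying any, consider keeping stronger conditions and stopping at their plateau.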